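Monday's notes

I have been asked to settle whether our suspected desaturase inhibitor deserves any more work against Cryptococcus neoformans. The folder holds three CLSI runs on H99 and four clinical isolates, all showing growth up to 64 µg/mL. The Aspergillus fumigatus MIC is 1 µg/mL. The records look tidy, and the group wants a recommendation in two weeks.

What do those runs share? They all sat in room air, with less than a hundredth of the CO2 in tissue. CO2 alters cryptococcal membranes, and a compound like ours can go from apparently inert to inhibitory at 5%. A fourth run in air would leave that possibility untouched.

I need twin plates, one in air and one in 5% CO2. I'll cover 0.125–64 µg/mL in RPMI 1640 with 165 mM MOPS at pH 7, leaving out serum and Tween 80 because their fatty acids could mask activity. Each isolate gets one suspension for both plates, giving 1,000 cells/mL in 200 µL under breathable seals. Our CO2 incubator is probably at 37°C, so I must get both to 35°C.

At 72 hours I'll check pH and each plate's drug-free growth, then find the lowest clear concentration. If air MIC divided by CO2 MIC is repeatedly at least four, I'll believe the shift.

A CO2 MIC near 1 µg/mL means we continue, while failure in both atmospheres means we deprioritize. Precedent is thin, so I won't promise either.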